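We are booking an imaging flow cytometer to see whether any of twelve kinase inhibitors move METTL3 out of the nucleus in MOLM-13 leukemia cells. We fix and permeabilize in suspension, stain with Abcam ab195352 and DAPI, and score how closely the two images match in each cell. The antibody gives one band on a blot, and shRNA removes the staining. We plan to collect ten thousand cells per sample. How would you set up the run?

The catalog number is what catches my eye. Ab195352 largely fails to stain cytoplasmic METTL3, despite passing knockdown tests and detecting both pools on blots. Your cytometer still relies on immunofluorescence. Whatever METTL3 remains nuclear will keep matching DAPI, so an active inhibitor could look inactive however many cells you collect.

Switch to Proteintech 15073-1-AP, and titrate it against your shRNA cells in both compartments. Before screening, show that it detects a cytoplasmic gain. Try 5 mM aspirin with 3 mM nicotinamide for 24 hours, a breast cancer cell treatment that needs confirming in your line. Check the shift on fraction blots with purity markers and, if feasible, by staining tagged METTL3 expressed in depleted cells. Only one laboratory's evidence supports this antibody choice, so do these checks with your own lot and suspension protocol.

Then acquire the panel, reporting background-subtracted nuclear and cytoplasmic intensities alongside the similarity score. Fractionate parallel cultures and look for agreement in direction. You can use up the Abcam antibody on those blots.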